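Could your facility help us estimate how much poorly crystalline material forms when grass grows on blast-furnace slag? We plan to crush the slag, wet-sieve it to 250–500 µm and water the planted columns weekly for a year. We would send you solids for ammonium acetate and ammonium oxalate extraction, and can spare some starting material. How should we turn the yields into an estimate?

We can help. Any estimate needs a zero, and your obvious candidate will just have been through a harsh treatment of its own. A reference that produces the measured signal by itself takes too much away when subtracted. In some leukaemia lines, for example, a supposedly inactive control compound kills more cells than the inhibitor it accompanies, for unknown reasons, so its toll is useless as background.

Here the crusher may supply that signal, probably through fresh faces and clinging fines that watering later wears away. You would underestimate new material, or conclude that none formed.

Freshly crushed rock, especially basalt, can yield more to both reagents than it does after 20 months of weathering, even when wet-sieved and repeatedly rinsed. For slag this is only a suspicion, so please add replicated unplanted columns, watered identically for the whole year. A fall in their yields would show that the background moves. We will extract all solids alike and report initial and final acetate-extractable and oxalate-extractable pools side by side. Planted minus unplanted will give the grass's relative effect, while absolute formation will remain unresolved without independent evidence, such as examination of the grain surfaces.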